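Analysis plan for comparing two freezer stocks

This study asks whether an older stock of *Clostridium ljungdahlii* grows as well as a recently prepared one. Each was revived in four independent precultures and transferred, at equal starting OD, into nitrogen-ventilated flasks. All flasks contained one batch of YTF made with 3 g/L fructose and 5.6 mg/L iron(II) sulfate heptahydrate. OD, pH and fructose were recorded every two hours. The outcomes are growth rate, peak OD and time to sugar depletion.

The outcomes will be read directly as measures of each stock's growth on this amount of fructose. That reading would be unsafe if yeast extract and tryptone were the only sources of iron. Cells then run short, consume the remaining sugar at a nearly constant rate and reach a density set by the medium. Here the recipe adds 20 µM iron(II), enough for about 5 g/L fructose, and the flasks contain only 3 g/L. No nutrient screen or titration is therefore planned.

1. Growth rate will be the slope of the natural logarithm of blank-corrected OD against time during exponential growth.
2. Peak OD will be the highest reading, corrected for dilution.
3. Depletion time will be the first sampling time at which fructose is below the detection limit.
4. For each outcome, we will report the difference between stocks with a Welch 95% confidence interval, treating each independent preculture as one replicate.

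Individual curves will accompany the summary. A wide interval will be described as inconclusive, and timing differences will be interpreted in light of the two-hour sampling interval.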